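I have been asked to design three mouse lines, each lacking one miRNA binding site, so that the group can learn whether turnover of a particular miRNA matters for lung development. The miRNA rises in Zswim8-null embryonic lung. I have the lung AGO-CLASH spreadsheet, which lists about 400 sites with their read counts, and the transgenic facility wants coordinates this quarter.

These mice will say nothing about turnover unless I delete a real trigger. If I simply take the three biggest counts, I may spend a year breeding deletions of ordinary targets that are well expressed or ligate easily. I will treat the reads only as evidence of contact.

I'll pad the peaks by about 10 nucleotides upstream and fold them against the miRNA. A site stays if it is in a UTR or noncoding RNA, matches the seed perfectly, has at most seven mismatches in a row afterward, and pairs six or more consecutive bases among the miRNA's last 13. I also need positive vertebrate phyloP on both paired stretches. Then I'll order the survivors by free energy against the 3′ region alone, lowest first.

This hasn't worked equally well for everyone, so I'll see where known triggers land.

Before sending coordinates, I'll try the best three in cells that express them and degrade this miRNA, using CRISPR interference and then site deletion. If ZSWIM8 loss still raises the miRNA after a deletion, we may need a double mutant.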